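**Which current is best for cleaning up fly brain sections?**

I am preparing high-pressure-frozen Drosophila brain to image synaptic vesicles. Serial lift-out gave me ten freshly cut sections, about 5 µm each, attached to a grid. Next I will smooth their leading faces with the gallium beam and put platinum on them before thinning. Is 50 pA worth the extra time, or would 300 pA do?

**Best answer:** You can use 1 nA, provided you protect the tops first. On bare sections, neither of your currents will adequately prevent curtaining, probably because the uneven top grooves the face as the beam passes through.

Give the tops about 20 seconds of organometallic platinum head-on. Polish down through that layer with the beam perpendicular to the grid, then return to your milling angle and coat the faces for about 60 seconds.

This comes from plant roots, and success elsewhere is mixed. Try one section and confirm by cryo-TEM that its platinum edge has no holes.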